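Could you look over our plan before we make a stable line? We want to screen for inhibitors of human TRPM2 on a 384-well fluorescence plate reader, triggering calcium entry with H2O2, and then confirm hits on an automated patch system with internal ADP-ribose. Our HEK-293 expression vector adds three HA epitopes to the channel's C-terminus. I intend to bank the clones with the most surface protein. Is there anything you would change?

Change the construct first. A C-terminal triple HA nearly eliminates human TRPM2's H2O2 response and strongly reduces its ADP-ribose currents, so both instruments would have little signal to work with. The channel still reaches the membrane, so your clone selection would miss this.

Mutate the codon immediately after the first HA repeat to a stop, and verify it by sequencing. This largely restores function, although full equivalence to wild type is unproven. Before making the line, compare transient single-HA, untagged and mock transfections on both instruments. Then choose clones by response as well as expression.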